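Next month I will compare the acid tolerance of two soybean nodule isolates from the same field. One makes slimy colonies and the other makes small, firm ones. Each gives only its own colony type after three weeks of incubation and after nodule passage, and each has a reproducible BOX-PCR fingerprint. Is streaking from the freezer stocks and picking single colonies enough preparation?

Yes, that is enough. A hidden mixture becomes a concern when one isolate keeps giving two colony types from single colonies, because two bacteria can remain together through streaking and nodulation. Your two appearances belong to separate isolates. Each stays uniform after long incubation and plant passage, and each fingerprints consistently, so nothing points to a second organism in either.

Streak each stock on yeast mannitol agar and pick at least three well-separated colonies per isolate to start independent cultures. Grow them to the same phase, then inoculate them at equal starting density into media buffered across your chosen pH range. Include a near-neutral control and uninoculated blanks.

Follow growth, and check the final pH to confirm that the buffers held. Express each growth rate as a fraction of that isolate's rate in the control, so that a generally slower grower is not scored as acid sensitive. Go ahead with routine streaking and compare the two isolates on those relative rates.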